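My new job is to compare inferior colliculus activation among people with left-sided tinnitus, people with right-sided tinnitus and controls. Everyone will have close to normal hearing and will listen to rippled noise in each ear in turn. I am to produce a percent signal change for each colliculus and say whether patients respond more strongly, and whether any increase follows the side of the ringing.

I need two outlines per colliculus before anything else: the template, and a tracing made with group labels hidden. Swapping outlines alone can move the left colliculus response, whichever ear rings. With a single analysis, I could mistake that for something about tinnitus and side. The same sensitivity isn't established on the right, so I'll test there too.

For the swap, I'll freeze the model and voxel rule. I'll take each outline's top 10% on the person's F-test of all sounds against silence, and compute percent change from their baseline in those voxels. At 2 mm, that leaves only about three voxels per template colliculus.

Could I just trust my tracings? No, nobody knows which outline is nearer the truth.

Next I'll freeze the outline and compare fixed voxels with voxels picked separately for each stimulated ear, though I expect that to matter less. I'll plot each group contrast with its confidence interval, since p-values can flip while estimates hardly budge. Only contrasts that withstand both swaps will go into my summary as firm findings.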